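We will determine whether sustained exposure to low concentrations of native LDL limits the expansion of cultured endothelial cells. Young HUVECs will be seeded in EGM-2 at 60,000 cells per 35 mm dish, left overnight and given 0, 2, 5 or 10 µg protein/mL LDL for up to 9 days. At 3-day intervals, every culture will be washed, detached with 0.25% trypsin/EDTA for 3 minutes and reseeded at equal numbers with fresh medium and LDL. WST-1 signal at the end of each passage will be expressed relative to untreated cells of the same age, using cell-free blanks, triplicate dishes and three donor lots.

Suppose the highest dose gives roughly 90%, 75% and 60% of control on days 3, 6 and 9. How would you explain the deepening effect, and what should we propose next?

Because you reseed equal numbers, each reading reflects only that passage. A constant growth penalty would give about 90% every time, so simple compounding cannot explain your series. If signal tracks cell number, the treated cells lose roughly 0.15, 0.4 and 0.7 doublings in successive passages.

Passaging itself could contribute, since LDL-treated cells might reattach less well after trypsin. That could help explain the step from day 3 to day 6, as the first interval begins with attached cells. However, the second and third intervals involve identical handling, and controls share it, so the further decline still requires a growing difference between the cultures. Trypsin also clips surface receptors, but these are replaced within hours of a three-day exposure.

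WST-1 measures reducing activity, so some of the loss could be lower metabolism per cell. Explaining all of it would take a 40% fall per cell with growth untouched, which is less likely, particularly as senescent cells tend to enlarge and would partly mask a deficit. The counts you already need for reseeding will check this.

The likeliest explanation is that continued LDL exposure progressively impairs expansion, with cells carrying the effect across passages. Multiplying the three ratios suggests a cumulative yield of roughly 40% of control. Premature senescence is a good hypothesis, although these data cannot separate it from reversible slowing or cell loss. I would next propose cumulative population doublings, next-day attachment counts, EdU incorporation, a death marker, senescence-associated β-galactosidase and p21 or p16. Include LDL withdrawal at day 6 or 9, since persistent arrest in viable cells would support senescence, whereas recovery would indicate reversible inhibition.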